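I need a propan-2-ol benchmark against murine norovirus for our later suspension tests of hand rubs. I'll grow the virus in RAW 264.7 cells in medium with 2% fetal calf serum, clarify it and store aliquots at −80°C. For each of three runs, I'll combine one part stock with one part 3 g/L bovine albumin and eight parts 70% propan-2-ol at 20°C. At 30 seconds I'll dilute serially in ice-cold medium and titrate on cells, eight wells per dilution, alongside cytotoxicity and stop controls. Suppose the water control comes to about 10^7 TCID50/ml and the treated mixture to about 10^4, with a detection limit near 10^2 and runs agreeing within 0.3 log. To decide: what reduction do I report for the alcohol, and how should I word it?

Let's follow the virus from the flask. Some stays with the debris at clarification and some is lost on freezing, but both arms share those losses. Serum travels with it, so could that shield it? We dilute 2% serum tenfold to 0.2%, giving roughly 0.1 g/L protein beside the 0.3 g/L albumin we add deliberately. That is far too little to use up the alcohol, and unlikely to add much protection. Our later hand rubs will face the same load anyway.

Next the virus meets the alcohol. Eight parts of 70% in ten gives 56%, which is the concentration our result describes. It also matches the dilution a rub undergoes in this format.

At 30 seconds we dilute and plate. Could killing continue, or could alcohol damage the cells? A first tenfold step leaves 5.6% in ice-cold medium, which should halt inactivation, and our stop and cytotoxicity controls check both points. We discard no pellet or supernatant here, so mixing well carries the survivors into the titration. They sit two logs above the detection limit, giving us a measured reduction rather than a lower bound.

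With those controls passing, we report 7 minus 4, or about 3 log10. We can write: "Propan-2-ol at 70%, tested at 80% of the mixture (56% final), reduced murine norovirus infectivity by about 3.0 log10 (99.9%) relative to water after 30 seconds at 20°C in suspension with 0.3 g/L bovine albumin and 0.2% carried-over serum (three runs, agreeing within 0.3 log)." We should also state whether the 70% is by volume or weight.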